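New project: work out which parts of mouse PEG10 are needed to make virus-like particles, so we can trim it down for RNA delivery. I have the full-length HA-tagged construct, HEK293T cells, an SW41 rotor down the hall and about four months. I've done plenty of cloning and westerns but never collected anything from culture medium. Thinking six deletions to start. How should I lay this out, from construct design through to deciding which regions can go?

I'd screen by pelleting and blotting, then let RNA delivery decide, since pelleted protein can also be vesicle cargo or aggregate.

- In month one, get full-length working while you clone. Using AlphaFold boundaries, separately delete the N-terminal region, each capsid lobe, the zinc finger, the protease and the RT-like domain. Preserve the frameshift and reading frames, and check where HA sits, because PEG10 cleaves itself.
- In month two, transfect one 10 cm dish per construct, change medium next morning and harvest at 48 to 72 hours. Clear at 2,000 g for 10 minutes, filter at 0.45 µm and spin over 2 mL of 20% sucrose (30,000 rpm, two hours, 4°C). Get rotor training, and fill and balance the tubes. Mark where the invisible pellet will be, and resuspend in 50 µL PBS.
- Compare pellet-to-lysate HA across three transfections, including full-length in every spin. Use HA-GFP and calnexin to check for leakage and debris.
- In month three, cotransfect VSV-G and Cre flanked by Peg10 UTRs, then treat loxP reporter cells (order these now). Include controls lacking PEG10 or VSV-G.
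- In month four, combine tolerated deletions and confirm particles by iodixanol gradient and electron microscopy. Before calling a region dispensable for assembly, especially a capsid lobe, image that deletion beside full-length in thin sections of producer cells, since even a strong pellet band may contain no particles.

Drop regions whose loss keeps delivery within about twofold of full-length. Expect to keep the capsid and zinc finger, even if the latter is dispensable for release.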